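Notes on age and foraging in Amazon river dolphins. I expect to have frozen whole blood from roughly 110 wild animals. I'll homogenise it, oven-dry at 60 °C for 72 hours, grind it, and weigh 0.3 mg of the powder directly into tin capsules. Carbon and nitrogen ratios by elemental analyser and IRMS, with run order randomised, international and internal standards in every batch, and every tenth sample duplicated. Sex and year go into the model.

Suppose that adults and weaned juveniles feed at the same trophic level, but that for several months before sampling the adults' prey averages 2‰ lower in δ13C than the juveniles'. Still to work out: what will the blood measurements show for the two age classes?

Dried whole blood is mostly haemoglobin and plasma protein, whose carbon follows the diet with an offset that should be similar in adults and weaned juveniles. The question is whether anything in the tissue or procedure can rival a 2‰ dietary difference.

Unextracted lipid is one candidate, since it is roughly 6 to 8‰ lower in δ13C than protein. However, blood contains only around 0.5 g of lipid in about 20 g of solids per 100 mL. Lipid therefore supplies roughly 4% of the carbon and lowers the bulk value by about 0.3‰, largely in both groups alike. Even twice as much lipid in one age class would shift the comparison by only another 0.3‰. Erasing or mimicking 2‰ would require lipid's share of the carbon to differ by around 30 percentage points, which is implausible for whole blood. The measured C:N mass ratios, expected near 3.3 to 3.6, will provide a check.

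Turnover could also shrink the difference. Plasma proteins are replaced over days to weeks, while red cells, which dominate the dry mass, are replaced over roughly three to four months. Several months on the stated diets should therefore bring blood most or all of the way to its new value. Only very recently weaned animals should retain an appreciable milk signal.

The small sample could limit the nitrogen measurement. At roughly 50% carbon and 14% nitrogen, 0.3 mg supplies 150 µg of carbon and 40 µg of nitrogen. The carbon is ample, and the nitrogen is modest but workable on a suitably configured instrument with standards of matching size.

Adult blood should average about 2‰ lower in δ13C than juvenile blood, or slightly less if turnover is incomplete. The two classes should have similar δ15N, provided their prey share a similar nitrogen baseline. Lipid extraction is unnecessary to see this pattern.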